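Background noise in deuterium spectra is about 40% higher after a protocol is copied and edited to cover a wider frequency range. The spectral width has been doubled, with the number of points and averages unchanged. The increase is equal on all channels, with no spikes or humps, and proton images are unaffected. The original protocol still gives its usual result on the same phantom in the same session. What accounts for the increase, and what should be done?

The increase is the expected result of doubling the receiver bandwidth, and nothing is faulty. Thermal noise per sampled point scales with the square root of bandwidth, so doubling it gives 41% more. With the same number of points, the readout has also halved, which coarsens the spectral spacing and may truncate the signal.

If you don't need the extra range, use the original protocol. The usual deuterium metabolites lie within about 4 ppm, which is under 200 Hz at 7T. If you do need it:

1. Double the number of points to restore the readout duration, checking that it fits within the TR.
2. Process both datasets with the same line broadening in Hz.
3. Compare signal-to-noise ratio or fitting uncertainty on the phantom, since raw noise depends on how the software scales the Fourier transform. The two protocols should now agree closely, without extra averages.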